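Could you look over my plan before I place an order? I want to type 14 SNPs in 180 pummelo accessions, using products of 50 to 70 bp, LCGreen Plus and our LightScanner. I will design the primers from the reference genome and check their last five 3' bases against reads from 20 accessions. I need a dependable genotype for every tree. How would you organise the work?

Each curve comes from the mixture of duplexes left after PCR, and a heterozygote is recognised by the early melting of its mispaired strands. In pummelo, trees that are also heterozygous beneath a primer can give distorted, ambiguous curves, even when that variant is at the 5' end. Your five-base check would miss them.

1. Most importantly, align your reads and keep every base of both primers off known variants. Design several spare markers too.
2. Try each assay on about 24 diverse accessions, viewing normalised and derivative plots.
3. Wherever heterozygotes take more than one shape, hold the calls. Rerun the unusual trees with a normal heterozygote and both homozygotes.
4. For assays you intend to keep, sequence members of every curve group using outside primers. Include apparent homozygotes, since complete allele loss, though not demonstrated in these assays, would look homozygous.

Watch for rarer shapes throughout the full collection. Score the assays with one heterozygote shape and matching sequences, and swap in a spare whenever an extra shape recurs.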